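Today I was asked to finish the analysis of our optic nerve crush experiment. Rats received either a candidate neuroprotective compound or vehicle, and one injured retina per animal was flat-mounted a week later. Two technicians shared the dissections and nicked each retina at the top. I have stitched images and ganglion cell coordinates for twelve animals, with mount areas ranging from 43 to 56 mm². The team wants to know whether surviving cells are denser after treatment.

That spread in area needs explaining first. It could reflect eye size or shrinkage, so I'll examine the edges. If they are cut short, the small mounts lack peripheral retina, where ganglion cells are normally scarcest.

How much could that matter? With true mean density D, and a fraction f removed at density d, I would measure (D − f × d) / (1 − f). Removing a fifth of the area at half the mean density adds about 12% to the density while taking 10% off the count. A technician who trims generously could produce apparent protection with every cell counted correctly. Whether that happened here is something I have to check.

So the main decision is to measure all twelve retinas within identical anatomical bounds. My order of work will be as follows.

First, I'll match the image scales, mask the tissue without its relief cuts, and convert pixels to distance from the optic disc and bearing from the superior nick.

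Second, I'll close the cuts so that their placement doesn't cost me overlap. Each thin concentric ring becomes a centered row, in angular order, with cut gaps deleted and cell counts attached. Holes and folds remain as missing values.

Third, I'll register both groups' masks on the disc, intersect them, and compute cells per area within that intersection, once per rat. If the nicks prove unreadable, I can approximate this with the largest disc-centered radius that all mounts preserve.

Finally, I'll check whether missing tissue, estimated as union area minus mount area, differs by treatment. I'll present both the full-outline and restricted densities, since a benefit that fades on restriction points to coverage. I'll also subtract the mean vehicle map from every animal's map to look for repeated regional differences.

Whatever I find, I can't claim protection in the outer retina that I excluded.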